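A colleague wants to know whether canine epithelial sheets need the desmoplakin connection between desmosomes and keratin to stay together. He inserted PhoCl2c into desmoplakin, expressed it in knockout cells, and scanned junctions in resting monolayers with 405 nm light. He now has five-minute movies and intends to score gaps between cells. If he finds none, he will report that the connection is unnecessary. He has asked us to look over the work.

Gaps appear in such movies only when the protein actually disconnects and the junction carries enough load to open. This attempt establishes neither condition. Tension does not guarantee quick PhoCl2c release, even under intense light. That warning comes from talin alone and its cause is unknown, so he should track both fragments directly.

I recommend rebuilding with AsLOV2-Zdk2, which holds roughly 10 pN for minutes in the dark yet lets go in dim blue light. He should choose V416L, whose slow rebinding limits reconnection between pulses. After picking a site that tolerates insertions, he should express N-terminal fragment–mCherry–AsLOV2 and Zdk2–YPet–C-terminal fragment in the knockout, confirming that only the combination rescues function in darkness.

He can then film at 514 and 561 nm, avoiding 488 nm, and pulse junctions repeatedly at 458 nm, beginning around 3 mW/cm² with four scan iterations. A light-insensitive AsLOV2 control needs identical treatment. Finally, he must stretch the sheet before calling the connection unnecessary, because junctions with disconnected desmoplakin can stay closed until pulled.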